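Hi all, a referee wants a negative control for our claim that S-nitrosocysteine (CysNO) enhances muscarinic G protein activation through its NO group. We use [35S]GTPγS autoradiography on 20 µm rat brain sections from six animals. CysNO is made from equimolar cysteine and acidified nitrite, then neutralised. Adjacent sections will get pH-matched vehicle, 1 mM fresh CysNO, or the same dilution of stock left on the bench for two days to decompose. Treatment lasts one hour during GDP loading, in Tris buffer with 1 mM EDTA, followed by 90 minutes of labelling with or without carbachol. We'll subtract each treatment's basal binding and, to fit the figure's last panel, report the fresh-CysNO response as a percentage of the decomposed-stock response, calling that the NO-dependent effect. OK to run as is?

The tissue side looks sound to me. Adjacent sections control for animal and anatomy, matched pH deals with the acidified preparation, and subtracting each treatment's basal binding separates the carbachol response from a general shift in labelling. EDTA slows metal-catalysed breakdown of CysNO, which helps during treatment. It is in the incubation buffer, so it gives us no reason to expect the bench stock to survive, and CysNO is labile enough that two days should remove most of it.

What does that leave in the bottle, though? It should be mainly cystine, nitrite and nitrate, with some cystine possibly precipitating. That makes it a reasonable test of whether the breakdown products reproduce your effect, but we cannot assume it is inert. A disulfide can exchange with protein thiols, and both receptors and G proteins have cysteines that matter for function.

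This becomes a problem when you make it the denominator. Suppose, purely for illustration, that vehicle gives a response of 100, fresh CysNO gives 120 and old stock gives 60. Your panel would show 200%, although the enhancement over vehicle is only 20%. Conversely, if old stock also enhanced the response, the ratio would conceal that your negative control had failed. I don't know that either will happen, but the percentage alone cannot tell the reader. The referee needs to see that fresh CysNO enhances the response and decomposed stock does not, and you are already collecting the vehicle sections needed to show that.

So I am confident you can run the incubations as planned, but change the last panel. Show the basal-subtracted responses for all three treatments, paired by animal, with confidence intervals for their differences. Attribute the enhancement to the NO group only if fresh CysNO exceeds both controls and decomposed stock stays close to vehicle.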